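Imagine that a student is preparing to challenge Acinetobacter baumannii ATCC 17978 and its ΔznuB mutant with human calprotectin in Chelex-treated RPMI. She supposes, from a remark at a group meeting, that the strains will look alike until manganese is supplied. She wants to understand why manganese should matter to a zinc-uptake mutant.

1. What does manganese change?

With both metals scarce, even wildtype grows poorly, and the strains look similar. With manganese supplied, the mutant is visibly more sensitive to calprotectin.

2. Why does that happen?

The mutant lags because it tolerates zinc shortage badly. Manganese's role is unresolved: it might relieve a shortage restraining wildtype, or obstruct a backup zinc route in the mutant.

3. What should she do?

Outcomes vary by lab, so she should confirm that manganese produces a gap that zinc erases. Her main series should contain 25 µM manganese and no added zinc.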